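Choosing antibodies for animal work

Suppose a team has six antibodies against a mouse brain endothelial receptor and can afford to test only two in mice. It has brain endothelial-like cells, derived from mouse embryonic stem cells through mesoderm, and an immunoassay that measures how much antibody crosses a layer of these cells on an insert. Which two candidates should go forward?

The shortlist depends on the age of the monolayer. Many human stem-cell barriers peak two days after seeding, but these cells need about a week. Before then, every antibody leaks between cells, making good and poor candidates look alike.

Coat inserts with 80 µg/mL collagen IV and 20 µg/mL fibronectin, since laminin-511 may give less than half the resistance. Seed 1 × 10⁶ cells/cm² and replace the medium daily, keeping retinoic acid at 10 µM. Follow transendothelial electrical resistance, calculated as (resistance − blank) × area. Book transport for day 7 or 8, let the plateau fix the date within days 5–10, and accept inserts reading at least 300 Ω·cm².

Calculate Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank, and advance the two antibodies that most clearly exceed a non-transported control antibody.

This timing rests on one cell line, so check it in yours. The cells are partly epithelial in character, and the ranking needs confirmation in mice.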